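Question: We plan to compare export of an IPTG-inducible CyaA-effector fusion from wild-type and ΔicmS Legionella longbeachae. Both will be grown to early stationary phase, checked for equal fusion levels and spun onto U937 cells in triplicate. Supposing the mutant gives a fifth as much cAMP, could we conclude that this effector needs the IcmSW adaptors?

Best answer: Your inference assigns everything a deletion does to one job of the missing protein. But proteins often sustain their neighbours, so removing one can bring down more than was intended. Immunologists meet this when they deplete Sec22b to block traffic from the endoplasmic reticulum: a class of endosomes can nearly vanish too, possibly through misrouting. Since those also support antigen presentation, the targeted route may get undue credit.

Your vulnerable neighbour is DotL, the secretion system's coupling protein. In L. pneumophila, ΔicmS cells destroy it on entering stationary phase, reducing export even of effectors that need no adaptor. For your species this is only a suspicion, but some or all of the drop could reflect a damaged apparatus.

Matched growth phases and equal fusion levels wouldn't exclude that, since only the mutant would lose DotL. Blot for it hourly in both strains. In L. pneumophila, secretion already works in growing cells, so the solution is to induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, before DotL falls. Try that, confirming that your wild type exports then. Claim dependence only if the defect persists while DotL and export of an adaptor-independent control remain normal.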